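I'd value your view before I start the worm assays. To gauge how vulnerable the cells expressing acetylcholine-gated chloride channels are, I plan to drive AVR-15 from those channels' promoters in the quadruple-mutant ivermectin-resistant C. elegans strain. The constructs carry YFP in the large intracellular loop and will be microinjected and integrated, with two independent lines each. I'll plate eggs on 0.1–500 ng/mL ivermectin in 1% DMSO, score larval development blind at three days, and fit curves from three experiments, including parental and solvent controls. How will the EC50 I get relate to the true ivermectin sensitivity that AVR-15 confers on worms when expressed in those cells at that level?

Your EC50 should be a good estimate of the sensitivity that AVR-15 confers in those cells at that expression level, within ordinary assay error. I wouldn't expect a substantial bias in either direction.

The one feature I'd pause over is the YFP, since it would shift the curve if it impaired assembly or gating. But where does it sit? The large intracellular loop between M3 and M4 is variable and tolerant of insertions, which is why it is the standard place to tag Cys-loop receptors. Assembly depends mainly on the extracellular and membrane domains, ivermectin binds between M1 and M3 of neighbouring subunits, and M2 lines the pore. The insertion leaves all of those intact, so I'd use the constructs as designed.

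The resistant background removes the main native targets, and the parental curve shows what sensitivity remains. A leftward shift in your lines can therefore be attributed to AVR-15 silencing the cells that express it. The solvent control covers the DMSO, integration largely removes mosaicism, and agreement between independent lines argues against insertion-site effects.

I'd normalise development to each line's solvent control, fit the three experiments separately, and report each line's mean log EC50 with its confidence interval. If development never falls by half, report the EC50 as above 500 ng/mL. A low value would mean that inhibiting those cells is enough to arrest larval development.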